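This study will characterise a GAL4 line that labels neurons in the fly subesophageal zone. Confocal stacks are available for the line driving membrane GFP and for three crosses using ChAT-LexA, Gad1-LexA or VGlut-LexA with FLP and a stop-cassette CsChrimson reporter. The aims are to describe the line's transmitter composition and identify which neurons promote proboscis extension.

Composition will be measured within the parent GFP genotype. Each animal's GABAergic fraction will equal its GABA-positive GFP cells divided by all its GFP cells. ChAT and VGlut will be scored likewise by in situ hybridisation.

Intersection counts will not be divided by or subtracted from the parent count. Intersections can label outside cells and together approach twice the parent total. How commonly this happens is unknown, so we will check this line.

All four genotypes will be counted under matched conditions. An intersection sum exceeding the parent beyond counting error will indicate overlap, outside cells or both. Agreement will not prove nesting, since missed cells can offset extras. GABA staining of each intersection will assess purity and overlap. We will compare positions, projections and brightness, and examine controls lacking FLP or GAL4.

If measurement within the parent fails, we will report only separate counts with genotype, spread and sample size. Behavioural effects will be assigned to driver combinations, acknowledging possible contributions from outside cells.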